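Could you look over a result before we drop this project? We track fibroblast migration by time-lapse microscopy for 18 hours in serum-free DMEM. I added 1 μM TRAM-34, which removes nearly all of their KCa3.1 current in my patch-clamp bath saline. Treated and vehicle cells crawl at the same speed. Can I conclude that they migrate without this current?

The usual approach is to carry the patch-clamp dose over to the imaging dish, but that assumes the drug works equally well in DMEM. A blocker can lose much of its effect within minutes in medium, even without serum. Whether yours does needs measuring.

Prepare 1, 3, 10 and 30 μM, as solubility allows, in fresh saline, in DMEM warmed for 15 minutes, and in DMEM kept on fibroblasts for 18 hours. Apply each to voltage-clamped cells expressing KCa3.1, with matching drug-free controls. Percentage block is 100 × (1 − current with drug / current without drug).

If 1 μM still blocks strongly in both incubated media, keep that dose, and your result argues against a role in crawling speed. Otherwise, call it inconclusive and repeat the imaging with doses reaching one that blocks strongly at 18 hours. Look for slowing that follows the measured block. Since higher doses can hit other targets, include a second blocker and cells that lack KCa3.1 but express related channels.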